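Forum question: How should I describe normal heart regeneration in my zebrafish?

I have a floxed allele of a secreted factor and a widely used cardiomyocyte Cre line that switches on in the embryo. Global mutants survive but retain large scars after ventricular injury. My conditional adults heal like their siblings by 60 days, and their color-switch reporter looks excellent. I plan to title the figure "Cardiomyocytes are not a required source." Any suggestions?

Best answer: Use "No regeneration defect detected in Cre; flox/flox fish at 60 days," and add that possible incomplete deletion leaves a cardiomyocyte requirement open.

Having Cre on since embryogenesis doesn't prove that your gene is gone. The color switch is a different locus, and cells that escaped deletion could secrete enough for the whole wound. Sometimes a later driver uncovers what the customary early one missed. Reports are inconsistent, so find out for your fish.

Probe within the floxed exon in regenerating hearts, or quantify deletion in sorted cardiomyocytes. For a deleted allele fraction p, the share of null cells runs from max(0, 2p − 1) to p. Deleting 70% leaves 30–60% of cells able to make the factor. Flox/null fish can help.

Then try an independent cardiomyocyte driver, perhaps one induced in adults before injury, with identically treated Cre-only controls. Score scarring at several times and report the proportion affected. If the lines disagree, compare where and how efficiently they delete. Your original title needs near-complete loss during regeneration, ideally with both agreeing.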